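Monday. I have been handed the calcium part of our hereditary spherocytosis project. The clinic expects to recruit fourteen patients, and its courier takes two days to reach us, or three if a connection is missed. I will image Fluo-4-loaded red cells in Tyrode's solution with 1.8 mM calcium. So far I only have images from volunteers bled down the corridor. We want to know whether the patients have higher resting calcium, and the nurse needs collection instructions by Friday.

Ordinarily I would ask for heparin at room temperature, to leave plasma calcium alone and keep the pumps turning. But two warm days would drain glucose and ATP and leave the cells leaky to calcium. I could end up calling that spherocytosis. Warm EDTA would be no rescue.

What I seem to need most is cells that reach my buffer fed and intact. Chelators hardly move the fresh signal, and either chilling or citrate-phosphate-dextrose-adenine (CPDA) should hold it for roughly three days. So I will ask for CPDA at 4°C, which leaves some protection if the box warms up.

The nurse must fill to the mark, never substitute plain citrate, refrigerate promptly and pad the tubes away from the cold packs. Each box needs healthy blood treated identically.

At my end, I will wash and load with glucose and calcium present. Returning calcium can cause a temporary overload, so I will follow the signal over time and fix my waiting period on the plateau.

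Spherocytes are fragile, and if they burst I lose the very cells I care about. I will calculate percent hemolysis as 100 × (1 − hematocrit fraction) × plasma hemoglobin / whole-blood hemoglobin.

Can I trust three days? The support is slim, it comes from healthy blood, and other labs have had mixed results. I will first read patient and control blood fresh, which means bringing a few patients here, then after 24, 48 and 72 chilled hours with occasional shaking. Dividing by each donor's fresh value gives the drift, which must be small beside the difference we are after. Otherwise we measure at the clinic or everyone travels here. Any suspected cryohydrocytosis needs its own validation.

Smears and indices get a chilled EDTA tube. Sodium and potassium gradients would need room-temperature blood, and glutathione would have to be measured fresh.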